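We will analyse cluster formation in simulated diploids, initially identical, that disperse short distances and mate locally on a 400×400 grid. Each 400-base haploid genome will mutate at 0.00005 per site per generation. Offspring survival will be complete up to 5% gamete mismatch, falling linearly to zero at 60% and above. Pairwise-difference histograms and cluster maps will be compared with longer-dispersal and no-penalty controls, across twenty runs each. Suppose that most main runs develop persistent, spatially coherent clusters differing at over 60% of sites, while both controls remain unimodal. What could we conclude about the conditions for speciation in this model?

Each genome gains about 0.02 mutations per generation, so two separated lineages initially diverge by about 0.04 sites per generation. The 5% tolerance is 20 sites, reached in roughly 500 generations. Allowing for repeat mutations among four bases, 60% divergence takes roughly 12,000 generations, and divergence eventually saturates at 75%. Short dispersal, at about a cell per generation, needs on the order of 100,000 generations to mix the grid diffusively. Distant regions therefore have ample time to diverge.

Saturation deserves a check, because distant individuals could exceed 60% through mutation and distance alone. That would undermine a conclusion resting only on large differences. Here, however, the evidence is persistent, spatially coherent groups, while the no-penalty control has the same mutation rate and ceiling yet stays unimodal. Saturation limits how far apart clusters can become, but does not explain their discreteness.

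The corners of the survival function could also shape the histogram. Survival is continuous, though, and each additional mismatch between 20 and 240 sites costs only about 0.45 percentage points. To create the clusters, the corners would have to matter more than that entire 220-site decline. Rounding them would change survival slightly over narrow ranges, perhaps shifting within-cluster diversity or the time to splitting, while leaving strong selection against mixed offspring intact. The longer-dispersal control also has the same corners and does not split.

The result would support the conclusion that, in this model, short-range dispersal and mating combined with mismatch-dependent offspring survival are sufficient for speciation, without geographic barriers or environmental differences. Clusters differing at over 60% of sites are reproductively isolated under the model's rule, since their hybrids die. The controls show that neither ingredient suffices alone at the settings tested, although they do not establish that both are required at every mutation rate, genome length or grid size.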